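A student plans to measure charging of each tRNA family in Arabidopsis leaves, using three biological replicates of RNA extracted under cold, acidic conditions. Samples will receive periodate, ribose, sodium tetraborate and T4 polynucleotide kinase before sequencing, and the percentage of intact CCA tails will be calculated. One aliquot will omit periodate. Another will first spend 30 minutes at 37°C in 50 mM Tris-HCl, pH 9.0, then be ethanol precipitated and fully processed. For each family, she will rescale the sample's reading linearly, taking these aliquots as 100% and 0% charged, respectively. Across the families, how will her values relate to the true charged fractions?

Let's start with what the two anchors measure. An attached amino acid protects the terminal ribose from periodate, so charged tRNA keeps CCA while uncharged tRNA loses its A. Omitting periodate shows how many tails were intact to begin with, which is a reasonable ceiling if we mean charging among intact molecules. The alkaline aliquot is a true zero only if every amino acid comes off before oxidation.

Here the side chain matters. Many aminoacyl esters hydrolyse within minutes under these conditions, but the beta-branched valine and isoleucine esters are much more stable, with half-lives of roughly tens of minutes to an hour or more. Tris adjusted to pH 9.0 at room temperature also falls to about 8.7 at 37°C. To remove 95% in 30 minutes, we would need a half-life below seven minutes, so we should expect substantial charge to remain in those families.

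Now we call the true charged fraction f, and the share of that charge surviving the incubation r. Her supposed zero reads rf, so her rescaled value is (f − rf)/(1 − rf). If, for illustration, half survives, a true 80% becomes 67%, and a true 50% becomes 33%. The shrinking denominator also magnifies noise, so a very resistant family could give erratic or negative values. All three replicates will share the bias.

We therefore expect her values to be close to the truth for most families, but too low for valine and isoleucine, with smaller underestimates possible for other slowly hydrolysed families. This could look like selectively poor charging. She should inspect each family's raw CCA percentage in the alkaline control and run a longer or stronger deacylation series until it reaches a low plateau, checking RNA integrity. Wherever the control stays high, she should drop it as a zero and report the sample relative to the no-periodate aliquot.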